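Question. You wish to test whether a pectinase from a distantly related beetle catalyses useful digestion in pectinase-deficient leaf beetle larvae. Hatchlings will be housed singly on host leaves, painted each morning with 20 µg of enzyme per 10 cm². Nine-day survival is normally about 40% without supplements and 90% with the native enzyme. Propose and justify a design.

Model answer. The property under test arrives in a carrier, the protein molecule itself. Whenever a control leaves out both, the carrier's effects are assigned to the property. Plant breeders face this when doubling chromosomes: stem pieces shaken with solvent can double without the drug, possibly from stress, so the drug deserves only the excess.

Here the carrier is edible. Larvae that cannot readily open leaf cells probably gain disproportionately from exposed protein, so an enzyme that does nothing in their gut could appear partly functional.

Since even boiled enzyme gives partial rescue at this dose, I would compare vehicle, active enzyme, verified inactive enzyme and serum albumin, matching protein mass and wetting agent. I would provisionally put both protein controls at 65% survival. For 80% power, distinguishing that from 90% takes about 40 larvae per group, and from 40% about 60, so I would use at least 60. Albumin's advantage over vehicle estimates the value of protein alone. Useful catalysis requires active enzyme to outperform its inactive counterpart.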